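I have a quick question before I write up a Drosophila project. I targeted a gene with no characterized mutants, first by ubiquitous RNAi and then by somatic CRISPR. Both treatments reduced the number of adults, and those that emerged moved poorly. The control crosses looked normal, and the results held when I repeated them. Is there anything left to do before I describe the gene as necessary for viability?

Writing this up now could label a dispensable gene essential. Death and poor movement have so many causes that two unrelated artifacts can match, and do so reproducibly.

Generate two independent, sequence-verified germline nulls and score trans-heterozygotes for the same defects at the same temperature. Claim a requirement if they share them, preferably with rescue. Should they be normal, apply each reagent to both nulls and wild types. Protection of the nulls fits genetic compensation, while continued harm exposes an artifact. Meanwhile, report the reagents' effects and leave the requirement unconfirmed.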